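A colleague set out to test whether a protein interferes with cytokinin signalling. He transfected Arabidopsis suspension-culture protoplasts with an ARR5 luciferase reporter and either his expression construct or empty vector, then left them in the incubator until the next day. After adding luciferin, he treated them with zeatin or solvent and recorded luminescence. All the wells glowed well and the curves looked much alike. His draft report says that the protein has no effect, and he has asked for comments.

The empty-vector wells barely distinguished zeatin from solvent, so there was almost no response for the protein to inhibit. The conclusion is premature.

Two features of the design explain this. Overnight incubation raises basal light, probably because luciferase accumulates, and masks most of the induction. Longer equilibration with luciferin is unlikely to rescue it. The reporter also responds weakly without an added B-type response regulator, even in freshly transfected cells.

He should repeat the work with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate per 200,000 protoplasts, balancing total DNA across four to six replicates. Six hours after transfection, he should divide each sample, supply 200 µM luciferin and begin five-minute readings. An hour later he should add 1 µM trans-zeatin or solvent and record for ten more hours.

The quantity to compare is S, the integrated light after zeatin minus that after solvent, because totals understate effects. Inhibition equals 1 − S(with candidate)/S(without candidate), both with ARR2. A negative result becomes informative once ARR2 gives a strong response, ARR22 blocks it and his protein is demonstrably expressed.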